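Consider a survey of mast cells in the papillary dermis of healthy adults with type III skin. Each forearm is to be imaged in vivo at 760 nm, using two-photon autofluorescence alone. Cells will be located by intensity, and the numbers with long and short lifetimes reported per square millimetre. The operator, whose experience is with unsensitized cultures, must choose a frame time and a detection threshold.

Choose both to suit the long-lifetime cells in skin. Although brighter in unsensitized culture, these presumed mast cells give only about two-fifths of the short-lifetime cells' signal in dermis, and may be undercounted. In pilot images at matched depth and power, check whether their counts extend down to threshold or background. Where the margin is wide, change nothing. Where it is narrow, try a lower threshold or safety-checked longer frames. Neither is proven to retrieve mast cells, so verify size, shape, granularity and lifetime before counting anything new.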